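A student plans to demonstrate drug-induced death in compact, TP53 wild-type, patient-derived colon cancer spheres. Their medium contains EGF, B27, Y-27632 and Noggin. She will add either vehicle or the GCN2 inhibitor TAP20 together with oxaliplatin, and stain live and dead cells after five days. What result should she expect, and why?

Model answer: Death is being measured in a medium that contains a survival supplement. Such an additive can produce a false negative, provided that it protects against the particular injury inflicted. With GCN2 inhibition alone, Y-27632 can remove the core death otherwise seen at three days in rich medium. Reports are mixed, so a negative in that assay needs checking with and without it.

Her treatment, however, includes oxaliplatin and lasts five days. Under those conditions, colon cancer spheres can be killed with Y-27632 still present, so the supplement is no reason to redesign the demonstration.

She should expect more dead cells with the combination than with vehicle, although the evidence is limited and the amount may vary by patient. She can dose in the usual medium, stain on day five, and compare background-corrected dead-cell fluorescence as planned.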